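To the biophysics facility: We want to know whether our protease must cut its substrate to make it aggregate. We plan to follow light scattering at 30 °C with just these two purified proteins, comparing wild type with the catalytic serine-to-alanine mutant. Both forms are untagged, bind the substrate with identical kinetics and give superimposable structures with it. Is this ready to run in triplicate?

Reply: Your conclusion will rest on one substitution, which could mislead if it also disabled something else that aggregation needs. A double mutation meant to stop the scaffold TKS5 binding lipids, for example, also detaches a protein partner, exaggerating the role of lipids. A catalytic mutant with altered shape or binding could likewise make cutting look essential.

That requires a second defect, however. Your reaction offers only one partner, and both binding and structure are already known to be normal. If only wild type causes aggregation, you can reasonably credit cleavage. Send the proteins, and we will run the comparison as written.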